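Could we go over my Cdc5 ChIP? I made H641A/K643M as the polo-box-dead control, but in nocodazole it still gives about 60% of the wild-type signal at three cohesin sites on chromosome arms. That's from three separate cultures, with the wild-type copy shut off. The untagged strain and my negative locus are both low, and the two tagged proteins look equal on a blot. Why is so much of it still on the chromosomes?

My best bet is that much of the signal is real, because H641A/K643M is only a partial loss of function in cells. It disables the phosphate pincer but leaves the rest of the peptide-binding cleft intact. Your controls make ordinary background and unequal expression unlikely, so I'd consider these explanations, in order:

1. The mutant still docks. Recruitment to cohesin depends almost entirely on the polo-box, but only partly on the pincer. The cleft and multiple docking sites on Scc1 may sustain binding, though that mechanism is uncertain.

2. The ChIP is compressing a larger difference. Long fixation lets brief encounters accumulate, so 60% of the signal needn't mean 60% of the occupancy. Compare 5 and 15 minutes in 1% formaldehyde, and use the shorter time if the gap widens.

3. Some enrichment is nonspecific. Highly transcribed regions can ChIP with unrelated nuclear proteins, which an untagged strain and a quiet negative locus won't reveal. If your sites adjoin active genes, run nuclear GFP with the same tag, and switch sites if it is enriched.

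The most informative next experiment is to compare your mutant with W517F/V518A/L530A, or add W517F to your construct. Both alter the cleft and should bring the signal close to background. Check that the protein is stable and nuclear, since these substitutions could disturb folding. Keep the repressible wild-type copy, because W517F/V518A/L530A can't support growth.

If substantial signal survives that, ChIP wild type and mutant with and without cohesin. Arrest in G1, shut off wild-type Cdc5, deplete Scc1 with an auxin degron (about 1 mM auxin for 30 to 60 minutes), and release into 15 µg/ml nocodazole with auxin. Alternatively, use scc1-73 at 37°C. Confirm equal arrest, and blot with anti-Cdc5 if you haven't, since leftover wild-type kinase could prime docking sites.

If both signals collapse, the remainder is still cohesin-dependent. If wild type falls to the mutant level and the mutant stays put, the remainder is cohesin-independent or nonspecific. Meanwhile, I'd call H641A/K643M a pincer mutant and use a cleft allele as your polo-box-dead control.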